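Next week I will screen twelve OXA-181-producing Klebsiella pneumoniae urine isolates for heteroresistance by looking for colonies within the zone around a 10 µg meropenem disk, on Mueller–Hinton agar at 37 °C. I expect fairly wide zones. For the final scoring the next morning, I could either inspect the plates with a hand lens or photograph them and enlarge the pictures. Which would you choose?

Put every plate with an empty zone back at 37 °C and make the final call at 40 hours of total incubation. That matters more than the choice of optics, because OXA-181 producers can show nothing overnight and have in-zone colonies a day later, even when the diameter reads susceptible.

Measure and report susceptibility at the usual time. At 20 hours, take photographs and enter empty zones as undetermined. Keep a susceptible control strain beside your plates throughout, and redo the batch if anything grows within its zone.

At the second look, an empty zone is screen-negative, although heteroresistance remains possible. Note when any colonies appeared and call them presumptive, however clean the control looks. They could be rare resistant cells, or ordinary cells that recovered once the isolate had broken down the surrounding meropenem. If you need to claim heteroresistance, verify their species and promptly check for an MIC clearly higher than the parent's.

Choose photographs, since they give you a baseline for comparison, and book a second session for 40 hours.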